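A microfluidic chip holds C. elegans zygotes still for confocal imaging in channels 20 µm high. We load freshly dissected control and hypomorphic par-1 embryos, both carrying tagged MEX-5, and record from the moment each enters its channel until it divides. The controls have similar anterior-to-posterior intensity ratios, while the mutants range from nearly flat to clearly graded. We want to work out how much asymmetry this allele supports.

The usual approach is to average all trapped zygotes and trust the shared chip to cancel handling effects. That fails if the genotypes respond differently to handling.

Consider how each ratio arises. An embryo is roughly 30 µm thick, so the channel squeezes it. Write its ratio as

R = T(g, m) + C(g, s) + noise,

where T is the undisturbed value for genotype g at measurement stage m, and C is the effect of compression beginning at stage s. Wild type generally tolerates squeezing, so its C is near zero. A weak mutant squeezed while establishing polarity may have a variable C, which subtracting the control cannot remove. We must therefore make s late, letting polarity develop in the uterus, and hold m constant.

1. Ready the chip and microscope, dissect in M9, and load immediately.
2. Note when each embryo is trapped. Stage it at once in transmitted light, recording any delay.
3. For both genotypes, before viewing fluorescence, accept only zygotes whose maternal pronucleus is already migrating toward the paternal one, or older ones that have not passed m. Two visible pronuclei are insufficient, because they appear while polarity is still forming.
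4. Reject younger or doubtful embryos and dissect again. Waiting in the channel cannot change s.
5. Image the midplane at nuclear envelope breakdown. Capture pronuclear meeting where possible, but analyze it separately, since weak gradients can fade in mitosis.
6. Average a wide axial stripe and scale position to embryo length. Compute R = (A − B)/(P − B), using fixed anterior and posterior windows and background B from untagged embryos. PAR-1 depletion should give about one.
7. Plot R against s. If the earliest accepted mutants are shifted or more scattered, delay the cutoff for both genotypes and confirm with fresh embryos.

The rule rests on experience with one par-1 allele, and the size and sign of C are unknown. Test yours by comparing the mean and spread of early-trapped and late-trapped embryos at the same m.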